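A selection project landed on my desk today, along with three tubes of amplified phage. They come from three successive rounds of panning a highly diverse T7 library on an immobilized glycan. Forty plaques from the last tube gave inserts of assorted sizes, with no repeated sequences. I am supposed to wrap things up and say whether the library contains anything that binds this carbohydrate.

Writing "no binders" now would confuse an unfinished selection with an empty library. Carbohydrate binders may gain only about 15-fold per cycle, plausibly because they bind weakly and recombinants grow slowly. One that began at 10⁻⁸ would now be near 3 × 10⁻⁵. My chance of seeing a clone at fraction f in forty plaques is 1−(1−f)^40, or roughly one in a thousand.

How much further must I go? Reaching 10% means raising its odds, f/(1−f), about eleven million times. Dividing the logarithm of that increase by the logarithm of the gain per cycle gives six cycles at 15-fold, or about seven at tenfold. I will restart from the third tube and continue through round eight, saving each pool and sequencing inserts whose sizes recur.

The gain I am assuming is poorly established, so I will also track a known binder diluted into insertless phage and revise the count accordingly. Any repeated clone must still bind as purified protein. For today, my report will say that the question remains open.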